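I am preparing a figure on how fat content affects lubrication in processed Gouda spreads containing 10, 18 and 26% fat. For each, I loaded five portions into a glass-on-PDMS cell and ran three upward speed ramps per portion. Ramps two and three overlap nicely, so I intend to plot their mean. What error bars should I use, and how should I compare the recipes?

Change the plotted curve first: use the mean of ramp one, with the standard deviation across your five portions at each speed.

Ramps two and three may overlap because the emulsion has already broken. Rubbing seems to deposit a persistent fat film that lowers and narrows the boundary peak. Since the effect depends on the recipe, your planned figure could understate both friction and the influence of fat content.

Plot the means of ramps two and three separately as evidence about shear stability. For each portion, subtract the third peak height from the first and divide by the first. Also examine the raw first ramp for a dip, beyond which the material may be altered. Little loss of height, constant peak width and no dip point to a stable spread.

Compare recipes on ramp one, at the peak and at preselected speeds such as 10 and 100 mm/s.

The film explanation is unconfirmed, so run a stable Newtonian oil on new pins. Similar drift means the pins need conditioning and cleaning before samples are loaded.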